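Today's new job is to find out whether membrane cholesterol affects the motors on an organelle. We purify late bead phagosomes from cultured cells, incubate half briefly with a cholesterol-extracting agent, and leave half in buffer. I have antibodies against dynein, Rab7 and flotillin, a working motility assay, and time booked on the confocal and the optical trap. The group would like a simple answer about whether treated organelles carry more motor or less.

My first instinct is to divide dynein by Rab7, but that assumes Rab7 stays put. I should expect extraction to take away roughly half of it, and half the flotillin, while leaving dynein attached in a more scattered pattern. Since the relative ratio is target retention over reference retention, I'd report a doubling that never happened. Counting moving organelles could then persuade me that the same motors had fallen off. I need to ask four separate questions.

How much is there? This matters most. I'll load equal phagosome numbers, using optical density at 600 nm and a bead standard curve, and plot each protein by itself over a dose series. Exposures must be linear, filipin must show that cholesterol left, and no protein becomes a reference until I know it withstands treatment.

Where is it? On coded slides, I'll trace dynein staining around 20 or more phagosomes per condition, each about 2 µm wide. Mean confocal intensity should track the blot. If that holds while the standard deviation along the rim drops, the motor has probably spread out, as far as light microscopy can tell.

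Does it work? I'll record the fraction moving, their speed, and how long they hold more than half-maximal load in the trap, comparing equal stall forces. Fewer movers and briefer stalls with ordinary speed would point to failed cooperation. Motor-coated beads get the same treatment in case the agent harms dynein itself.

What caused any failure? Extraction both scatters dynein and removes its recruiter. Purified lipophosphoglycan should let me test scattering alone, provided I confirm that it spares cholesterol, Rab7 and dynein.

Not every lab sees the same retention, so I must check it here, and again if we change motor or organelle, treat for longer, or use whole cells.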